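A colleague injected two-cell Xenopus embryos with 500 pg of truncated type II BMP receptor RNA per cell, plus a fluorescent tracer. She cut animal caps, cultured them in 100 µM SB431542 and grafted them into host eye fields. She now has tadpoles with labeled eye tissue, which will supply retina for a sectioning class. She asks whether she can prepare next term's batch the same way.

Yes, she can keep her recipe. The receptor dose becomes a concern when someone credits retinal fate to BMP inhibition alone. Amounts that leave BMP partly active can already suppress Activin/Nodal signaling through Smad2, and the combined loss pushes caps toward retina. Such a claim would require a dose series blotted for phospho-Smad1/5/8 and phospho-Smad2, capped where Smad2 begins to fall, and there might be no selective dose at all.

Her tissue, however, is for sectioning practice. She attributes nothing to either pathway, and blocking both helps her get what she needs. She should inject, culture and graft as before, discard unhealthy caps, and confirm in a few sections that the labeled tissue has retinal layers. Success varies between laboratories, so her own yield should decide how many grafts she prepares.

This approval covers frog caps. In adherent human embryonic stem cells, prolonged blockade of both pathways can lower eye-field expression, so another system would need testing with and without the Activin/Nodal inhibitor.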